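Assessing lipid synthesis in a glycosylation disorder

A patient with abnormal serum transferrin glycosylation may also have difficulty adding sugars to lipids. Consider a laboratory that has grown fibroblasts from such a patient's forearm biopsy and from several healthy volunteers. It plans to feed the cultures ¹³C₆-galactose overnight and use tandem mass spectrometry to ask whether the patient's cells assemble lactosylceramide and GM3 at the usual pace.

Label in standard 25 mM glucose DMEM, adding 2.5 mM tracer without starvation. Intuition favors removing the competing sugar, yet even low-glucose medium, like glucose-free medium, reportedly produces substantially less labeling. Support is descriptive only; to verify it, measure labeled quantity and proportion after 24 hours at 0, 5 and 25 mM glucose with tracer unchanged.

Count M+12 together with M+6 for both lipids. Epimerization puts label into both hexoses despite the plentiful glucose, so M+6 typically represents less than a third of the labeled molecules.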